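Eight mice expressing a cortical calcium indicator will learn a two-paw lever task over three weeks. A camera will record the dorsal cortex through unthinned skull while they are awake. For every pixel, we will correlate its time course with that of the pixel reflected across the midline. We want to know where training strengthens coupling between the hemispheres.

Most people would coat the skull with cyanoacrylate or methacrylate cement. Consider, however, that all recorded light crosses this coating. Wherever it sets around a bubble or dries unevenly, cortex is hidden permanently.

Let f be obscured area divided by window area. A correlation requires both pixels, so with independently placed defects, the usable fraction of pairs is (1 − f)². Hiding a tenth of the window therefore loses nearly a fifth of the map. Longer recordings cannot restore it.

We must instead reduce f before the coating hardens, which calls for an adhesive that cures on command. Apply NOA61 optical adhesive centrally, add a coverslip, top up from the sides, and eliminate every bubble under magnification. Then shield the eyes and solidify it with 310–330 nm light for about two to five minutes.

Clarity must also last, which argues against short-lived urea/detergent clearing. EDTA brings no evident improvement either.

The arithmetic is general, but the adhesive's advantage is inconsistent across labs. Test it by measuring f and vessel visibility weekly from surgery onward.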